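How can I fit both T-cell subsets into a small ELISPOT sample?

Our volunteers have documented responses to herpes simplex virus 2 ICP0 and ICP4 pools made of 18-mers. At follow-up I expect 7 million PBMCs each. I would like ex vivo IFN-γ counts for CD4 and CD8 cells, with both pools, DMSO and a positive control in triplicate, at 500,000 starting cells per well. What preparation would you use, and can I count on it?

Use anti-CD8 beads once and put the beads in the plate along with the cells they catch. Your twelve wells per subset will take 6 million PBMCs, against 12 million for the customary pair of depletions.

Rotate the cells for 20 minutes at 4°C with washed M-450 anti-CD8 Dynabeads, about five per anticipated CD8 cell. Whatever the magnet leaves behind is your CD4 sample. Whatever it holds, washed twice, is your CD8 sample. Make each up to 1.4 ml and incubate 100 µl per well for 24 hours. Each peptide should end up at 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4, since either subset does worse at the other's dose. Avoid the mirror-image separation, because CD4 cells selected on beads underperform.

Can you count on it? Yes, for known responses to this virus with these beads, you get about what CD4-depleted PBMCs would give. It is not assured for barely detectable responses, longer peptides or other antigens, beads or cytokines. Those need both preparations compared first in two or three responders, one of them weak. For your documented responses, use the single separation.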